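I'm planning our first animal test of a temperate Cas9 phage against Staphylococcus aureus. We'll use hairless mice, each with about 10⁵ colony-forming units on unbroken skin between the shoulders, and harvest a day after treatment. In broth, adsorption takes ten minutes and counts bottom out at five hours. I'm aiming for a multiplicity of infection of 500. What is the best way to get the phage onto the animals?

You quote two times, and the gap between them is what I would design around. Where entry is quick but the effect depends on the cell's own machinery, it's easy to provide for entry alone. The cell then loses the conditions it needs with the job unfinished.

A little buffer on skin lasts about 15 minutes. That covers your adsorption, but hardly any of the period in which Cas9 and its guide are made and act. Even at 500 phage per cell you could see no killing, probably because the bacteria have dried, and wrongly report that the construct fails in animals.

Deliver it in hydrogel. You need 5 × 10⁷ particles per site, or 10 µL at 5 × 10⁹/mL, mixed just beforehand into about 40 µL of sterile gel with no antimicrobial additives. Test the gel against your phage and strain first, and use it for the non-targeting and phage-free groups too. Spread it across the patch and let each mouse wake alone, away from loose bedding. If a pilot shows the site drying before five hours, add a non-absorbent cover in every group, and recover the bacteria from it at harvest.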